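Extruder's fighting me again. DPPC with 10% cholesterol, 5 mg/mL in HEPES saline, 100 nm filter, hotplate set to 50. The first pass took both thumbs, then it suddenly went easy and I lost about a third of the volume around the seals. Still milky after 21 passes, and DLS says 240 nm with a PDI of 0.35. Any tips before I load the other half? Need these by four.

You almost certainly tore the filter on that first pass, probably because the lipid was too cold. DPPC melts at 41 °C, and a plate set to 50 can leave the syringes below that. Stiff lipid blocks the pores, then the pressure splits the filter and forces liquid past the seals.

Rebuild with a fresh filter and wetted supports, replacing any nicked O-rings. Get the block itself to 60 °C by thermometer, then pass buffer through. If that leaks, fix the seals or syringe connections before risking your sample.

Meanwhile, warm the lipid to 60 °C for 15 minutes and vortex well. Five freeze-thaw cycles help if liquid nitrogen is handy. Once loaded, wait ten minutes, then do 21 slow passes. If it still needs both thumbs, stop, dilute to 2 to 3 mg/mL and go through a 200 or 400 nm filter first. Resistance should ease gradually, and a sudden drop means another tear.

Expect a translucent suspension around 110 to 140 nm, with a PDI near 0.1, in about an hour. You can re-extrude the first half too, though its concentration may be off. Keep both at room temperature for this afternoon and check DLS just before use. If time runs out and size isn't critical, warm sonication gives smaller, less uniform vesicles.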